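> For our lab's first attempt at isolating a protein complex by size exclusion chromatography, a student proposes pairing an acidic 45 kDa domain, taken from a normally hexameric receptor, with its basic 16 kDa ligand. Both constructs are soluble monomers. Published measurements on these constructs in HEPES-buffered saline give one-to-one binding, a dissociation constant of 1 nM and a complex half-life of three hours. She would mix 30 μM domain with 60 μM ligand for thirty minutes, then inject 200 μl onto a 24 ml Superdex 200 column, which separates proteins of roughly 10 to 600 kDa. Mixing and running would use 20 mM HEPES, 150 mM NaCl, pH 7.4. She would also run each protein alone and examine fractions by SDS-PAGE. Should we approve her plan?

The first thing I'd check is whether the complex forms and lasts long enough. A three-hour half-life and a 1 nM dissociation constant imply an association rate of about 60,000 per molar per second, so at her concentrations binding finishes in seconds. Even tenfold dilution on the column leaves the complex thousands of times above its dissociation constant. At an ordinary flow rate it should emerge in about half an hour, by which time only about a tenth would have dissociated, even without rebinding.

Could the opposite charges cause trouble? Acidic and basic proteins can precipitate together or associate nonspecifically, especially in low salt. Here, though, there is 150 mM NaCl, and these same constructs show one-to-one binding in comparable buffer. The receptor's hexameric origin might suggest larger assemblies, but the isolated domain is a soluble monomer, and nothing in the binding data points to ligand-driven clustering. The basic ligand could interact a little with the resin, which the salt should limit and her ligand-only run would reveal.

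Resolution is the more natural objection, because a 61 kDa complex and a 45 kDa domain will overlap on Superdex 200. But she doesn't need to separate those two. With ligand in twofold excess, virtually all the competent domain is bound, leaving the complex to be separated from 16 kDa free ligand, which this column does comfortably. Even if the domain's peak moves only slightly, the ligand's appearance in much earlier fractions than in its solo run will be clear evidence of binding.

That leaves whether she can see it. She is loading about 270 μg of domain and 190 μg of ligand, enough for a good absorbance trace and Coomassie bands in the peak fractions. The injection is under 1% of the column volume, so it won't spoil the separation.

I'm confident this is a sound first experiment, and I expect a peak containing both proteins slightly ahead of the domain alone, followed by the surplus ligand. Yes, approve it as she wrote it.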